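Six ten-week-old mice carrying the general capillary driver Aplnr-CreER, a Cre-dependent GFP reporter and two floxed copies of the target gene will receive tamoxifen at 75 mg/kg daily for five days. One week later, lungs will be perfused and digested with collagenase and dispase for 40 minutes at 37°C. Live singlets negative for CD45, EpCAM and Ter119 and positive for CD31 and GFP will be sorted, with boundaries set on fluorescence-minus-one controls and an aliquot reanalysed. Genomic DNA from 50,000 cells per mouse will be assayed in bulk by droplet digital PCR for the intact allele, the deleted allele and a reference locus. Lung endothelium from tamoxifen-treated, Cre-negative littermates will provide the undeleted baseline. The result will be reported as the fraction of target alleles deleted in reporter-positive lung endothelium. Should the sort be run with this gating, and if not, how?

A reporter and a floxed target can recombine with different efficiencies, so sorting on GFP tends to select the cells with the most Cre activity. That would inflate an estimate for all capillary endothelium. The stated result, however, concerns reporter-positive endothelium, and deletion is measured directly in those cells, so the gate matches the claim.

Contaminating cells would add intact alleles and lower the estimate. Perfusion and the exclusion channels remove blood and epithelial cells, singlet gating limits attached pericytes, and requiring both CD31 and GFP leaves little room for anything else. Proteases can weaken surface staining, but CD31 is abundant on lung endothelium, and a 40 minute digestion is unlikely to erase its separation. The fluorescence-minus-one controls place the boundaries against lung autofluorescence, and reanalysis will reveal poor purity. The Cre-negative littermates lack GFP, so their baseline endothelium necessarily comes from the parent CD31 gate.

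Could recombination also remove the cells it marks? If the gene supports survival, fully deleted cells could be depleted during the week after tamoxifen. Nothing given suggests this, and no alternative gate would recover them. The measurement would still describe the reporter-positive cells recovered at harvest. Excised DNA can also linger as a circle in slowly dividing cells and register in an assay lying wholly within the floxed segment. Here the deleted allele and a reference locus are counted too, so that would show as intact and deleted copies summing to more than the reference predicts, while the ratio of deleted copies to reference would remain valid.

Sampling error is small. Fifty thousand cells contain about 100,000 target alleles, ample for droplet digital PCR even after substantial extraction losses, and six mice will show the variation between animals.

None of these concerns warrants a change, and further markers to separate capillary subtypes would cost cells to answer a question that is not being asked. The deletion fraction itself cannot be predicted, but confidence in the measurement is high. The sort should be run with the proposed gating.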